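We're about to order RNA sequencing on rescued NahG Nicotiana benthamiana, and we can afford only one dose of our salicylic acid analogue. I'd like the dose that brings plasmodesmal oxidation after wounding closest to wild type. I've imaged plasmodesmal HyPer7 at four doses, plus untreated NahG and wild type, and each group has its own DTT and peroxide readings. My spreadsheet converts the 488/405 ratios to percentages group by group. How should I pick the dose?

Hold the order until you know which way DTT moves the sensor in each group. In leaves depleted of salicylic acid it can push the ratio up, sometimes as much as a modest peroxide dose does. Your spreadsheet would treat that raised value as zero and understate oxidation. If the analogue restores the normal DTT response, the zero itself will move with dose and could imitate or hide rescue.

First, pair 10 mM DTT with mock infiltration for every dose and both controls, under your wounding conditions, and read at three minutes. Discard any DTT reference that is not below mock. Normal resting ratios offer no reassurance. The reversal rests on limited work at one DTT concentration, so let these pairs decide.

Second, establish a separate floor by co-expressing ascorbate peroxidase targeted to plasmodesmata. Accept it only where it lowers the ratio against matching leaves without the enzyme. Give these leaves no DTT, which can raise their ratio. For Rmin, use whichever treatment alone produces the greatest repeatable fall. DTT remains fine wherever it matches the enzyme.

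Third, record Rmax in leaves without added peroxidase, using 10 mM peroxide. Check for a plateau from 0.1 to 10 mM in each group, and image at three minutes, since the signal can fade within ten.

Fourth, if even one group has no trustworthy floor, put every group on wild-type endpoints collected with the same sensor, leaf stage and settings, and label the axis wild-type-referenced. If the maxima are dissimilar, use ratios relative to wild-type mock instead.

Fifth, recompute 100 × (R − Rmin)/(Rmax − Rmin) where endpoints hold, treating it as a relative index. Check that resting means fall inside the range.

Finally, choose the dose closest to wounded wild type, allowing for variation between plants. Sequence it only if the raw ratios show the same rescue.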